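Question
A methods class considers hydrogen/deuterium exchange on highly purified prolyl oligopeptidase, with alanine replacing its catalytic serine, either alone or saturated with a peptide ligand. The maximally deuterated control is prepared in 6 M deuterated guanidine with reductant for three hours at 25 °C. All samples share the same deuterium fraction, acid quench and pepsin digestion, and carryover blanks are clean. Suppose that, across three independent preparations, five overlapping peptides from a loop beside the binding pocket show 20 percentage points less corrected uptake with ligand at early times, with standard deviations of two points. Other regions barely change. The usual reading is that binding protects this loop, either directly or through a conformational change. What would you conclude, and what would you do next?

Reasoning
Start with the ligand meeting the enzyme. This is a peptidase, so could the ligand be cut during labelling, leaving us studying products or an empty pocket? Replacing the catalytic serine reduces activity by many orders of magnitude, and high purity makes a contaminating protease unlikely. With saturating ligand, I have no good reason to doubt that the complex persists through the early time points.

Next the protein takes up deuterium. If adding ligand had shifted the pH or diluted the label, I would expect changes across much of the protein. The deuterium fraction is matched and other regions barely move, so that explanation fails.

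Then come acid and pepsin, where some label is lost and the ligand travels along with the digest. Both states receive the same treatment, so ordinary back exchange should affect them alike. A ligand fragment might overlap one peptide's isotope envelope, but hardly five with different masses in the same direction. Carryover could mimic protection by adding material that has lost its label, but the blanks are clean.

Finally, we divide by the maximally deuterated control. Could it have stayed partly folded, or digested itself? Three hours in 6 M guanidine with reductant should expose a loop that already exchanges at early times, and this enzyme is both disabled and denatured. Even a slightly underlabelled control would rescale both states together. It could alter the size of the gap, but could not create it.

That leaves a 20 point difference against standard deviations of two, across independent preparations. The overlapping peptides share residues, so they support one local effect. Its appearance at early times fits slower exchange, although exchange alone cannot distinguish direct contact from a loop that closes or stiffens upon binding. The usual reading already allows for both.

I would confidently conclude that ligand binding protects this loop in the inactive enzyme, directly or through a conformational change. I would map the protected segment onto the structure and report it with the uptake curves, without adding another control.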